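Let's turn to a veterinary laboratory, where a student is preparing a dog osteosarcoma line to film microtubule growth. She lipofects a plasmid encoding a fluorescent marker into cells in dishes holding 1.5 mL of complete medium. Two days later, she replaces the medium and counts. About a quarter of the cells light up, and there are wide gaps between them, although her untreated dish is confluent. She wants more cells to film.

You might tell her to use more lipid, but think about those gaps. Lipofection can push cells into apoptosis, and she may just have poured half her culture away. More lipid could make that worse.

Apoptosis runs on caspases, and we can block them. She takes Q-VD-OPh, a broad caspase inhibitor, at 50 millimolar in DMSO, and adds three microliters per dish. That's 100 micromolar. Twenty minutes later the complexes go in, and here is the part to remember: the inhibitor stays for the full 48 hours, through any medium change. Then she washes twice and films. She stands to gain both more survivors and a higher percentage that glow.

Will it work in dog cells? The little evidence we have is from human cancer lines, so she checks triplicate dishes against DMSO-only transfections and untreated cultures, counting live fluorescent cells with the floaters included. She tries 10 and 30 micromolar too. And she remembers that a rescued cell may still be stressed. If she were filming cell death itself, she couldn't use this at all.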